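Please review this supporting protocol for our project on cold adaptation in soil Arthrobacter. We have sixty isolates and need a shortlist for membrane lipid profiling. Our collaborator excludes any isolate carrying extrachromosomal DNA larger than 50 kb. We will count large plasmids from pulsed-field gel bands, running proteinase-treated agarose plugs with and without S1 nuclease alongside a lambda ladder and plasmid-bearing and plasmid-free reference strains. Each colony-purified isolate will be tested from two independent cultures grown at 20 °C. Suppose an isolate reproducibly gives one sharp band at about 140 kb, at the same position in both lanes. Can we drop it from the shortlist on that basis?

I need to decide whether this band is extrachromosomal DNA and whether it really exceeds 50 kb. S1 normally converts a supercoiled plasmid into a linear molecule that runs at its true size, so a circle should shift or appear only after treatment. An unchanged band suggests DNA that was already linear. That is unsurprising in Arthrobacter, where large linear plasmids occur. Proteinase would remove their terminal proteins, letting them enter the gel and run properly against the lambda ladder.

Could the S1 have failed, leaving a smaller circle migrating anomalously? A circular reference plasmid would reveal that, and the failure would have to recur with both cultures. Could the preparation have generated the band from the chromosome? Shearing, endogenous nucleases and damage during electrophoresis generally produce smears. I would not expect one sharp, reproducible fragment, and the plasmid-free reference covers a general artefact of the plugs. The ladder also shows whether 140 kb is resolved from the compression zone.

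Proteinase opens phage capsids too, so I should consider packaged DNA from an induced prophage. That would require a genome unusually large for a temperate phage of these bacteria, produced abundantly in both cultures without deliberate induction. Growth at 20 °C is hardly a stress for soil Arthrobacter, so I regard this as remote. A prophage maintained as a linear plasmid would meet the exclusion rule anyway, and colony purification makes a contaminating organism unlikely.

The rule concerns size and extrachromosomal status, regardless of topology, and no ordinary sizing error turns 50 kb into 140 kb. I read this as a large linear plasmid and would drop the isolate without further testing, with little risk of excluding it wrongly.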